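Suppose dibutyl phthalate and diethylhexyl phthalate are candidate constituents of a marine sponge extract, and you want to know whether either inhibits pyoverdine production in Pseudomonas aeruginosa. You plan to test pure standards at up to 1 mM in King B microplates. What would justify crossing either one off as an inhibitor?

A pyoverdine reading comes from cells secreting pigment in a particular medium and vessel. Supernatant A405 tracks the pigment and culture A580 tracks the cells, so output per unit of growth is P = A405/A580. A compound's effect is R = P(treated)/P(solvent).

Crossing a compound off because R is near 1 assumes that R carries over between culture conditions. For one strain, and possibly others, it does not. Some plasticizers give R near 1 in King B microplates but roughly 0.2–0.8 at 1 mM in M9 succinate flasks. Others give no significant reduction in either. Both groups look alike on the plate, so separating them requires measuring R in flasks.

Therefore, grow each negative at 1 mM in 5 mL of M9 succinate in shaken 50 mL Erlenmeyers, with replicates and matched solvent controls. Because A580 is the denominator, droplets could depress R without any pigment loss. Use cell-free compound blanks, look for clumps, and confirm that A405 itself falls.

Keep either phthalate that lowers pyoverdine there, and record one that does not as having no detectable effect at 1 mM in M9 succinate flasks.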